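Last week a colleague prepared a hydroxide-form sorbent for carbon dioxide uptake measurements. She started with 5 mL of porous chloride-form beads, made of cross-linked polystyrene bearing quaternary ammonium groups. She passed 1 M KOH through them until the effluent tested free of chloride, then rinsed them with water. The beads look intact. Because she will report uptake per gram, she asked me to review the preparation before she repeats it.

Her choice of KOH is sound.

The time to question it is when the solid contains a metal that hydroxide can pull out. In the cobalt benzobistriazolate framework Co2Cl2(bbta), KOH can leave significant Co(OH)2 in the product, probably by stripping cobalt from the linker. That framework is better given three room-temperature soaks in 1 M aqueous ammonia, each lasting 24 hours at 1 mL per mg. Experience differs between laboratories, so anyone making it should check their own batch by diffraction and elemental analysis.

Her beads, however, are an organic polymer. They have no metal to lose, so they cannot generate a metal hydroxide impurity. They also hold chloride more tightly than hydroxide, which makes an excess of strong base the right reagent. She should repeat the standard preparation.

1. Swell the beads in deionized water and pack them into a column without trapping air.
2. Pass fresh, low-carbonate 1 M KOH slowly through the bed at room temperature, starting with about 20 bed volumes.
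3. Acidify a little effluent with dilute nitric acid and add silver nitrate. If it turns cloudier than a blank made from the KOH solution, continue the exchange.
4. Rinse with freshly boiled and cooled deionized water until the effluent is nearly neutral. Leftover KOH would absorb carbon dioxide and inflate the result.
5. Displace the hydroxide from a weighed portion with excess sodium chloride solution, and titrate it with standard acid to confirm the capacity.
6. Determine the water content on a separate portion so that uptake can be reported per dry gram.
7. Keep the remainder moist, cool and tightly sealed, because it takes up carbon dioxide from air and degrades when heated.

If the capacity agrees with the supplier's specification, she can begin her uptake measurements.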